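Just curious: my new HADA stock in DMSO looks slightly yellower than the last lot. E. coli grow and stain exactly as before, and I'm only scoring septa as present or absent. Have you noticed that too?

I don't handle stocks myself, but a slight colour difference between HADA lots is no cause for concern. Hydroxycoumarins look yellower when more of the dye is deprotonated, so a little variation in residual acid or salt form could explain it. With growth and staining unchanged, your septum scoring should be unaffected. Carry on using it, and keep the aliquots dark at −20 °C.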